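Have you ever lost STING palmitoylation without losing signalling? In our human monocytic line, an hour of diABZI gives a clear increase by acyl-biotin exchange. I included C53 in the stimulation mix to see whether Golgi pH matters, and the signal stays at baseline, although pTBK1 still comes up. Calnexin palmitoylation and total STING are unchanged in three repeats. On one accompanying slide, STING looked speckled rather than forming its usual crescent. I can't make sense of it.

My best bet is that C53 is keeping STING from reaching the Golgi, where its activation-induced palmitoylation occurs. C53 is itself a STING agonist, and adding it with diABZI can trap STING in pre-Golgi puncta that still activate TBK1. Speckles replacing the crescent fit that, and unchanged calnexin argues against a general assay failure. You therefore can't attribute this result to Golgi pH. The trapping may not occur in every cell type, so confirm it beyond that one slide.

1. Compare vehicle, diABZI, C53 and both at 15, 30, 60 and 120 minutes. Costain STING with GM130 or Golgin97 (TGN46 leaves the Golgi on STING activation), and with ERGIC-53 or Sec31A. This is the quickest way to distinguish early retention, delayed arrival and a fragmented Golgi.
2. Blot STING pSer366 and pIRF3, and measure IFNB1 RNA at about four hours. TBK1 phosphorylation alone doesn't establish full signalling. Include STING knockout cells if you have them.
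3. Pretreat with brefeldin A, around 5 µg/mL for an hour. It should suppress the diABZI response, so persistent phosphorylation with C53 would suggest signalling without normal Golgi delivery.
4. If STING does reach the Golgi, run a palmitoylation time course with minus-hydroxylamine controls. Basal palmitoylation might suffice, which you could test with C88A/C91A STING in knockout cells.

For the original pH question, give diABZI first and add C53 when Golgi localisation peaks, probably around an hour. Sample then and 30 to 60 minutes later, since palmitoylation will already have begun and you can only test its further rise or maintenance. Use a ratiometric Golgi reporter and check localisation with every perturbation, since ionophores also disturb trafficking.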